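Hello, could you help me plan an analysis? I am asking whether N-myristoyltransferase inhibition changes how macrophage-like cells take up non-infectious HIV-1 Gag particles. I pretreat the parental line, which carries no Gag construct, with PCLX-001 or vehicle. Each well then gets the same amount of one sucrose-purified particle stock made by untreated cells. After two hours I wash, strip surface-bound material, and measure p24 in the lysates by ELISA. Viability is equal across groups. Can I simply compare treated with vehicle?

Yes, the ordinary comparison suits this experiment.

A p24 reading becomes misleading when the inhibitor acts on cells that are making Gag. Their unmyristoylated Gag fails to assemble and can apparently enter the medium as soluble antigen, so the signal may rise as particle output falls. Your cells make no Gag. All the antigen comes from one purified stock that was assembled without drug, so you have no need to add a pelleting step.

Here is my plan.

1. Include wells without particles to establish background, and wells kept at 4°C to show how much surface material survives stripping.
2. Dilute the lysates into the range of the standard curve, using matching lysis buffer in the standards.
3. Subtract background and normalize p24 to cell number or total protein.
4. Divide treated by matched vehicle within each independent experiment, then summarize those ratios.

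Report the result as internalized p24 at two hours. A difference would reflect how the recipient cells take up or retain particles, which is plausible because the inhibitor affects many host proteins.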